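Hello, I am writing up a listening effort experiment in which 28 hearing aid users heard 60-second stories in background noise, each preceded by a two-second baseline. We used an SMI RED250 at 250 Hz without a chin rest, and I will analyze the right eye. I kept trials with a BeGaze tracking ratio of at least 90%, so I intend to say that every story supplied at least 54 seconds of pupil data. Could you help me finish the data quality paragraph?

Replace the 54-second claim with a direct count from the right eye's raw samples. BeGaze's ratio subtracts nothing for blinks, and there seems to be no cap on how long a labeled blink can last. A story scoring 98% could be missing more than 20 seconds in that eye.

First, export timestamps, diameters and event labels, with no smoothing or interpolation. Count samples with a positive diameter outside blinks. Dividing by 250 gives measured seconds, and dividing again by 60 gives coverage.

Second, drop stories whose longest blink exceeds 5,000 ms, and review coverage in the rest because short gaps add up.

Third, require at least 200 valid samples and no blink over 500 ms in each baseline.

Fourth, trim 100 ms from both sides of blinks, complete your cleaning, and count the usable seconds left.

Your paragraph should give median and minimum measured and usable seconds, plus the exclusions per rule, which may be substantial. These cutoffs are practical starting points from limited evidence, so tune them to your own blink and coverage distributions.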